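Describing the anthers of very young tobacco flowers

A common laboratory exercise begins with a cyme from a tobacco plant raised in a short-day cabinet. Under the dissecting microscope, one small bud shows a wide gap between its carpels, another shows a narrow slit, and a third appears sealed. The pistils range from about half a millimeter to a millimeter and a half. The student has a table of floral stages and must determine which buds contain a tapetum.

Examine both organs in sections of every bud, record each organ's condition separately, and rank the buds by pistil length. Note the inner and outer tapetum individually. Although the table places unfused carpels before the tapetum, closure takes so long that the inner layer is present about two days before fusion under short days. Even the gaping bud may have it, while the outer layer appears around fusion. Reading anthers from carpels can thus leave you about one stage behind. These timings come from limited material, so verify them in your sections.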